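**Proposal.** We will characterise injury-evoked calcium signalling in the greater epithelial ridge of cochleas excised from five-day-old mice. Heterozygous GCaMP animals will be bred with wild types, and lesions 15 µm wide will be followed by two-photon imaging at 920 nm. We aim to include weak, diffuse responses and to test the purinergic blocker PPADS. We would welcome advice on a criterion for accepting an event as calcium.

**Review.** The weak events will be read through tissue whose own contribution is unmeasured. Whenever a sample supplies signal at the target's wavelength, a plausible reading can appear with no target behind it. Spores almost devoid of dipicolinic acid, for instance, can seem well stocked in an ultraviolet assay because unidentified material absorbs in its place.

Here the competing source is the ridge itself, and including its light would exaggerate both the strength and the reach of calcium signalling. Damaged cochlear epithelium can brighten without any indicator, probably because ATP-driven shrinkage changes its optics. This lasts about a minute and is reduced by PPADS, so please don't base the criterion on recovery time or blockade.

Its size relative to GCaMP is not established, and you should measure it on your microscope. Ablate several wild-type littermates, matching turn, depth, power, gain and lesion size. Confirm which cells express GCaMP by GFP immunostaining, and compare genotypes using ΔF as well as ΔF/F₀. Accept events that follow expressing cells and clearly exceed the wild-type response, and require the PPADS reduction to exceed that in wild types too.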